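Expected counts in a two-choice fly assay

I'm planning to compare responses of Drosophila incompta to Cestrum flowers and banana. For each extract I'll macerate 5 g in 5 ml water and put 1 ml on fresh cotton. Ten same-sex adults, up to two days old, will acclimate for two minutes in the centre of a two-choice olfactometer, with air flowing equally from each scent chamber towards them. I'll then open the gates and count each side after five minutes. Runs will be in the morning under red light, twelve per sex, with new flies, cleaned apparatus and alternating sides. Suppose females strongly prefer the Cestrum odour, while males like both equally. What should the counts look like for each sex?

Equal airflow from both chambers towards the flies is what makes these counts readable, since both odours reach the choice point and neither side offers a stronger wind. Could the apparatus still hide or invent a preference? That would take badly mixed odours or a cue that consistently follows one extract. Here both sources are similarly wet, red light minimises visual cues, cleaning removes residues, and alternating sides cancels positional bias. Both sexes also use the same apparatus, so there is little reason to expect a distorted comparison.

Females should gather mainly on the Cestrum side. As a rough illustration, if all choose, expect eight or nine of ten per run, or about 95–110 of the 120 females. Males should average five per side, totalling roughly 60:60, with individual runs of 7:3 either way being ordinary chance. Any flies remaining in the centre will lower these totals and should be recorded separately. With each run treated as a replicate, twelve per sex should readily reveal a difference this large.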